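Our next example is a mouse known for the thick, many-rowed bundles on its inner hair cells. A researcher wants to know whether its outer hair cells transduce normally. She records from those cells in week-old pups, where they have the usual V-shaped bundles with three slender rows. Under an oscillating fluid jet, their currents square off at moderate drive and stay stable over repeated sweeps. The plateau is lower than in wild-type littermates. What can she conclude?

Traces like these arise because the jet alternately pushes and pulls the bundle. Movement toward the tallest row tensions the tip links and opens channels, and movement away closes them. Once further deflection opens no more channels, the peaks square off.

You should question such a plateau when the stimulated bundle has surplus or thickened rows. Some rows may barely move, and turning up the pressure can split the bundle before they contribute. That is when we compare two safe bursts with an excitatory step between them.

But look at which cells she patched. The malformed bundles belong to the inner hair cells. Her outer hair cells have normal bundles that saturate without damage, so the ordinary measurement holds.

She takes the mean peak-to-peak current at saturating drive for each cell and compares animals matched for age, cochlear location and recording conditions. If the difference holds across animals, she concludes that the mutant's outer hair cells have a smaller maximum transduction current. Finding out why will take another experiment.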